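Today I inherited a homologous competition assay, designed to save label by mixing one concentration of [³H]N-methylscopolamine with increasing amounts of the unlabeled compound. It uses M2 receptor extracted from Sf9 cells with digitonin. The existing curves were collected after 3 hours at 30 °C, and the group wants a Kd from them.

My fit would assume equilibrium, and 3 hours is too early. Binding in this preparation crests around 20 minutes, then sinks to a nonzero level that holds from 9 to 21 hours. That ending favors a slow shift toward lower affinity over continuing denaturation, and counting dissociation half-lives would miss it. These curves probably overstate binding. I will follow low, middle, and high total ligand concentrations through 21 hours, confirm that each levels off, and repeat the competition at about 15 hours before fitting Kd.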